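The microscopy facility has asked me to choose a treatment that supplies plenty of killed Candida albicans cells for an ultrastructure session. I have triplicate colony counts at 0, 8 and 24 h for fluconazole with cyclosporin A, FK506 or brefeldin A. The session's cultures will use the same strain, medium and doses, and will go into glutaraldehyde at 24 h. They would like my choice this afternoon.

Early counts mislead when they stand in for lasting killing, because survivors of a fluconazole combination can multiply again by 72 h. That requires living cells and further incubation. These cultures are fixed at 24 h, so nothing can recover afterwards, and I already have counts for the moment that matters.

I'll calculate log₁₀(CFU/ml at 0 h) − log₁₀(CFU/ml at 24 h) for each replicate and choose the treatment with the largest mean. If the leaders differ by less than the replicate scatter, either will do. The facility can have its answer today.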